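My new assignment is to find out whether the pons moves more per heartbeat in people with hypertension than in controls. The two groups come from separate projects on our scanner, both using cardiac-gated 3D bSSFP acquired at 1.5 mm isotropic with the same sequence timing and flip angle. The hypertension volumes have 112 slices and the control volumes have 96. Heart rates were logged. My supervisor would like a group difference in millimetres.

These movies arise by sorting signal from many heartbeats into frames of one cardiac cycle. Shifts much smaller than a voxel alter the brightness near edges, and phase-based optical flow turns those changes into displacement.

That estimate can be inflated when voxels exceed about 1.8 mm, possibly because tissue and fluid share them. The evidence is qualitative, and mixed resolutions would call for scanning a volunteer at each. Both projects acquired at 1.5 mm, however, and the extra slices only add coverage. I can go ahead with the ordinary comparison.

1. I will pad the images to one matrix so that both groups get the same filters. Padding in image space keeps the 1.5 mm spacing.
2. I will pass each frame through a complex steerable pyramid with six orientations, obtaining responses R with amplitude A and phase φ.
3. I will string together five copies of the cycle and filter the phase changes Δφ, keeping the first four cardiac harmonics.
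4. I will calculate ∇φ = Im(conj(R)∇R)/A², removing the carrier before differentiating numerically and adding its term back analytically.
5. I will solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels, and a Gaussian window W. My starting σ is 6 mm, or four voxels. Multiplying u by 1.5 gives millimetres.
6. I will amplify levels and bands individually, keep those with coherent motion, and widen σ until the field settles. Those settings then apply to everyone.
7. I will look for global flicker, review the heart rates, and mask anything moving over 1.5 voxels, watching the basilar artery beside the pons especially.

Then I will compare peak pontine values and give the group difference with its confidence interval. I will label it apparent displacement, checking amplitudes against DENSE or integrated phase-contrast velocities if available. No resolution adjustment or bridging scans are needed.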